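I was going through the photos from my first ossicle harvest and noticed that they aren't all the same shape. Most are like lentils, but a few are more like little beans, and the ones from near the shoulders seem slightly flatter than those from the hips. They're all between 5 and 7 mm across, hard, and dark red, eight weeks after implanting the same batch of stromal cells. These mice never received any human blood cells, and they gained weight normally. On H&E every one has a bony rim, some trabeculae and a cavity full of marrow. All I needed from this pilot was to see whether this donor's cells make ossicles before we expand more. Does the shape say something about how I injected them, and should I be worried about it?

No, there's nothing to worry about. Hard, dark red ossicles of 5 to 7 mm, each with a bony rim, trabeculae and a marrow cavity, are just what you wanted to see. The marrow is the mouse's own, and it shows that this donor's cells build a niche that blood cells will colonize.

The shape mostly reflects how the gel settled before it set and how the skin pressed on it afterward. A little needle movement can turn a lentil into a bean, and tighter skin or more movement near the shoulders could easily flatten one. None of that means you injected badly.

Go ahead and expand this donor. Freeze plenty of early-passage vials, and keep the passage number, cell dose, matrix and serum or platelet lysate lot as close to the pilot as you can, since those matter far more than shape. If you later inject cells directly into the ossicles, the plumper hip ones may be easier to hit, so note the sites and balance them across groups.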